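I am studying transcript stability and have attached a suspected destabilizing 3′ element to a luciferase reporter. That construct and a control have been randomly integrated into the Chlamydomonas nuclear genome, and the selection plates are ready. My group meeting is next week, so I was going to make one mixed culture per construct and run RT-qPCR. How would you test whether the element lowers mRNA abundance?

A quick result could wrongly suggest that the element does nothing. Mixed transformants are often largely silent, with expressers spanning under 5% to about 80%, so background can mask RNA differences even where luciferase reveals them.

Assay luciferase in equal numbers of clones, roughly 160 each. If positives are uncommon, take RNA from each construct's five best after retesting. State that the ratio describes top expressers, and list each fraction expressing separately. This caution has slender support and may not hold in every lab, so compare your amplification with parental and no-reverse-transcriptase controls.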